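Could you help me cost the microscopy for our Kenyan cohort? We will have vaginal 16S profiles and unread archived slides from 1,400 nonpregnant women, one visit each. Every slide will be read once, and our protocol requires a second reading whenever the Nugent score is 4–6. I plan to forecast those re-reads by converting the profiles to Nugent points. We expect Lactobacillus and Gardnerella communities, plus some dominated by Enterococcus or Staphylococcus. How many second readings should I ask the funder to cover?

Base the request on a pilot set of real readings. Your conversion will put the Enterococcus and Staphylococcus samples in the re-read pile, giving four points for absent lactobacilli and none for cocci. Among nonpregnant US women of reproductive age, though, these communities often score 0–3 without being Lactobacillus-dominated. A small share of lactobacilli might supply enough visible cells to lower the score, or sequencing might exaggerate the cocci. Your cohort and readers could differ, so check both these communities and the familiar ones locally.

1. Classify all the profiles. Mark those with little Lactobacillus, Gardnerella or BVAB1 as type IV-C.

2. Split IV-C into its subtypes, as its overall mix of scores is a poor guide to any one of them. VALENCIA can do this, giving C0 for no dominant taxon, C1 for Streptococcus, C2 for Enterococcus, C3 for Bifidobacterium and C4 for Staphylococcus.

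3. Draw pilot slides at random within each type or subtype, one per woman, with extra places for C2 and C4. Have your own microscopists score them without the sequencing results. These count towards your first readings, so little effort is wasted.

4. Tabulate 0–3, 4–6 and 7–10 for each group, and let p be the fraction scoring 4–6.

5. As an opening forecast, multiply each group's unread slides by its p, sum across groups, and add the pilot slides that already need a second reading. Multiply by the cost per reading. Repeat with the confidence limits for each p to get a rough contingency.

6. Compare the forecast with the next blindly scored batch, and revise it if the two disagree.

If C2 or C4 is too rare to give a usable fraction, read all its slides now and count the re-reads directly. Ask the funder for 1,400 first readings, and set the second-reading line once the pilot and that next batch are in.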